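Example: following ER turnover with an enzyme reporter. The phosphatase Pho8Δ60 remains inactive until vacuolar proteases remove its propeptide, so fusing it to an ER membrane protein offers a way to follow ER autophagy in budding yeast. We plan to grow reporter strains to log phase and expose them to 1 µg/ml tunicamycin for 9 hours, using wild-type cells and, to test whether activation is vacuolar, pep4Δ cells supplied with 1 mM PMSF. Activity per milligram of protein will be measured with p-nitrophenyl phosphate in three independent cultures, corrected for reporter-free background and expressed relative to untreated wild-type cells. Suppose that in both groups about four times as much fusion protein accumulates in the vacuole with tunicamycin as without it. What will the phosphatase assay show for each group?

I start with the reporter on the ER, where it is an inactive precursor. Assuming the usual construct, its phosphatase domain faces the cytosol, so tunicamycin's block on glycosylation should not affect it directly. Autophagy carries it into the vacuole, where the surrounding membranes are broken down and the propeptide is removed. The mature enzyme is fairly stable there and is recovered in a whole-cell lysate, so activity should track delivery. Other phosphatases are covered by the reporter-free subtraction.

In pep4Δ cells the fusion arrives but remains a precursor, largely trapped inside undigested membranes. Lysis releases it, but the missing proteinase A and inhibited proteinase B leave little to activate it in the extract.

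Could PMSF be suppressing activation somewhere else? It does inhibit other serine hydrolases, but one of them would have to process a large share of the reporter to mislead me. Pho8 maturation is well established as Pep4-dependent, and the deletion alone should remove most of it, so I find that unlikely.

I therefore expect wild-type activity to rise to roughly four times the untreated value. The pep4Δ cells with PMSF should stay near background, below untreated wild type, with little or no tunicamycin response despite their fourfold accumulation. That would support activation in the vacuole.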